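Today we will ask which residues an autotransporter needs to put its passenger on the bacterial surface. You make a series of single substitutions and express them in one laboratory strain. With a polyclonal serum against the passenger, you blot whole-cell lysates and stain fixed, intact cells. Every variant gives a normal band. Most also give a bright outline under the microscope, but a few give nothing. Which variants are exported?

The bright ones are. For the others, write only "not detected by this antibody". A blot presents denatured protein, whereas staining may rely on a few epitopes accessible in the folded, fixed passenger. One substitution can apparently hide them all while export and function continue. The evidence is narrow, and we don't know how often this happens, so test every dark variant.

Treat intact, unfixed cells at 10^9 per mL with 20 µg/mL proteinase K at 37°C. Choose a time that removes wild-type passenger but spares a protease-sensitive periplasmic protein. Stop digestion and blot beside untreated cells. Your serum works here because you have denatured the sample, and a band that disappears was exposed.

For a second test, add a triple FLAG tag away from the substitution, confirm unchanged expression, and stain for it alongside tagged wild-type, untagged and export-defective controls.

Either test can show export. Reserve "export-defective" for expressed protein that lacks surface tag staining, isn't shed, and is digested only after permeabilization. If the tests conflict, leave the question open.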